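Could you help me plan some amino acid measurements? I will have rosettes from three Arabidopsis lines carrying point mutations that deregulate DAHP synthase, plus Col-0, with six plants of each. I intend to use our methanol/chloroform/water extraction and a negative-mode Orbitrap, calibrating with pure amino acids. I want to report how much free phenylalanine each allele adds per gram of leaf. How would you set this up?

Change the extraction before you harvest. Deregulating this enzyme raises arogenate about a hundredfold, and your unbuffered preparation turns roughly half of that into phenylalanine. The result can be as much as sixfold too high, even when a phenylalanine standard is recovered well.

Keep tubes on ice and the centrifuge at 4 °C throughout.

1. Give 30–40 mg of frozen powder an hour in 400 µL of 2:1 methanol:chloroform with 25 µM norvaline as internal standard, then spin.
2. Mix 175 µL of supernatant with 75 µL of chloroform and 135 µL of 1% 2-amino-2-methyl-1-propanol at pH 10.
3. Vortex, spin again and freeze-dry 250 µL of the top layer.
4. Dissolve the residue in 100 µL of 80% methanol containing 1 mM NaOH.

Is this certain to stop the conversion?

It won't stop all of it. In Arabidopsis leaves, the buffer and alkaline resuspension together reliably cut it to 1–5%. To see what remains in your hands, put 10 µM enzymatically made ¹⁵N-arogenate in the extraction solvent and look for ¹⁵N-phenylalanine at phenylalanine's retention time.

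You must also separate the compounds, because arogenate produces phenylalanine ions after the column. Use a PEEK-lined zwitterionic HILIC column and an acetonitrile/water gradient with 5 mM ammonium acetate and 0.2% acetic acid, adding 5 µM medronic acid to the aqueous solvent. Expect two peaks at m/z 164.071. Both fragment like phenylalanine, so integrate the one that elutes with your standard. The later one comes from arogenate.

As these lines are new material, split extracts from Col-0 and the mutants. Prepare the second portion with water in place of buffer and without NaOH. Agreement in resolved phenylalanine means the bias is small. If water gives more while tyrosine and tryptophan match, recheck any older values. Plan on reporting all four genotypes from the alkaline preparation.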